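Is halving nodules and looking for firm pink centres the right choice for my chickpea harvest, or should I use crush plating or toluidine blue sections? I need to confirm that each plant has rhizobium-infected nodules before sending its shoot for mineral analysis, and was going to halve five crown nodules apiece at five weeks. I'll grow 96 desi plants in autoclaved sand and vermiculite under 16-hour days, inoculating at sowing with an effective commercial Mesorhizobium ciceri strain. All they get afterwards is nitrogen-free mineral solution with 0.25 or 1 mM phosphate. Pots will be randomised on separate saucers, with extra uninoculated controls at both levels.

A firm pink centre reflects leghaemoglobin, which accumulates in the infected tissue of a developed nodule. If I halved five crown nodules and saw that colour, what else could I be looking at? Root galls, callus and empty nodule-like swellings would not ordinarily have it. A stray rhizobium could produce it, but chickpea is selective about its partners, the substrate is autoclaved, and separate saucers limit spread. The uninoculated controls would reveal any general contamination. Even then, the nodule would still be rhizobium-infected, which is all that needs confirming before the shoot goes off.

If I found no pink, could I be rejecting a properly infected plant? Very young nodules are pale and senescent ones turn green or brown, but five weeks after inoculation at sowing should find crown nodules well developed. Long days may bring desi plants into flower early, although widespread nodule senescence belongs more to pod filling, and chickpea nodules keep growing at the tip, so an ageing base can sit beside a pink zone. There is no supplied nitrogen to suppress them, and the strain is known to be effective. The lower phosphate level might reduce nodule size or number, but 0.25 mM is hardly the starvation that would be expected to abolish their colour. Looking at five also keeps one poor nodule from deciding a plant's fate.

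Would either alternative settle anything left open? Crush plating recovers live bacteria, but colonies can come from surface survivors or other endophytes, and harsh sterilisation can leave a good nodule apparently empty. It would add days of incubation and an identification problem. Toluidine blue sections would show infected cells directly, which matters when studying defective infection or nodule structure. Here, fixing and cutting material from 96 plants would mostly confirm what the colour had already shown. Halving will not measure how much nitrogen was fixed, but neither would those methods, and the requirement is only presence.

Halve the five crown nodules per plant at five weeks, just as you intended.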